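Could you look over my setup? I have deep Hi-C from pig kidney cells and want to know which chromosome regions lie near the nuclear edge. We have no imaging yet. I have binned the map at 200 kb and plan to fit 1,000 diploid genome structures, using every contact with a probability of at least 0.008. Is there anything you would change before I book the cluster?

Yes, give interchromosomal contacts their own cutoff and lower it in stages to about 0.002, reassigning contacts and optimizing coordinates to convergence each time. Your setting omits every pair expected in fewer than eight structures. Those pairs are so numerous that together they position the chromosomes, so losing them distorts which regions reach the edge. Keep them even when they occur in just two of your thousand models. The value 0.002 rests on idealized simulations and may not transfer exactly to pig cells, so check several predicted positions by FISH.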